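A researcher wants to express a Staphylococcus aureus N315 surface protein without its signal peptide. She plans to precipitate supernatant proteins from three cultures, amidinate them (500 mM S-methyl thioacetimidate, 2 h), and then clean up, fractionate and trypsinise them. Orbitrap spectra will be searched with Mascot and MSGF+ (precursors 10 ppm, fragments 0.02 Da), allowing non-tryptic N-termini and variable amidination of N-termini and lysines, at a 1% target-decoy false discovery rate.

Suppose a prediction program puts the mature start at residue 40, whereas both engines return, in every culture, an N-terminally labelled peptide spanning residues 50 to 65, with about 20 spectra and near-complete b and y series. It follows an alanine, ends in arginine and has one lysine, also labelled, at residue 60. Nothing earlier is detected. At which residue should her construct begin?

The peptide contains a lysine, and the reagent adds the same mass, about 41.03 Da, to a lysine side chain as to a free N-terminus. This matters because only a label on the N-terminus shows that the end existed before trypsin was added. A lysine label assigned to the wrong position could make an ordinary digestion fragment look like the start of a protein.

For that to have happened here, the peptide would have to carry just one label, with too few fragment ions to locate it. Instead, its mass requires two, and there are only two amino groups to take them. The near-complete ion series also place them independently: b ions ending before residue 60 carry one label, while y ions gain one only when they include residue 60. With about 20 spectra and the same assignment in all three cultures, the identification is secure. Residue 50 therefore had a free amino group in the supernatant protein.

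The site also makes biological sense. Signal peptidase I usually cuts after alanine, whereas trypsin cuts after lysine or arginine. A 49-residue signal peptide would be long for many bacteria, but staphylococcal surface proteins often have long ones, and prediction programs can choose the wrong site among nearby candidates. No peptide supports a start at residue 40. Cleavage there followed by trimming cannot be strictly excluded, but it would not alter her choice, because starting at residue 50 would still remove the whole signal peptide and reproduce the form that she detects in every culture.

**Her construct should begin at residue 50**, omitting residues 1 to 49, with an initiator methionine or vector-encoded tag placed in front as her expression system requires.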